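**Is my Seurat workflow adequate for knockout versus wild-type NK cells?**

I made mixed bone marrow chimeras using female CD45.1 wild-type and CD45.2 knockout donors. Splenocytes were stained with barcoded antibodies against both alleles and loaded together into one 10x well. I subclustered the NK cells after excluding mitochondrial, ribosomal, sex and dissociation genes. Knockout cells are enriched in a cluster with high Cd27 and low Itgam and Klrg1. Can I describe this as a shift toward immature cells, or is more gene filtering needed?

**Best answer**

Yes, that reading is reasonable, and your filtering is sufficient.

I would ask for more if the knockout and wild-type cells had gone into different wells. One mouse library can show increased Cmss1 and Cdk8 in everything from B cells to monocytes, producing clusters that seem to follow genotype. The remedy is to withhold those two, Gm42418 and Malat1 from PCA, and to identify similar genes by their shared shift across cell types. However, your genotypes were captured and amplified together. Whatever happened to that library happened to both, so it cannot explain the enrichment.

Keep your clusters. High Cd27 with low Itgam and Klrg1 is a familiar immature NK profile. Show those markers, make sure that cells positive for both allele tags have been removed, and report the fraction of each genotype's NK cells in each cluster. To establish how consistent the shift is, stain for CD27 and CD11b by flow cytometry in individual chimeras and compare the two donor populations within each recipient.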